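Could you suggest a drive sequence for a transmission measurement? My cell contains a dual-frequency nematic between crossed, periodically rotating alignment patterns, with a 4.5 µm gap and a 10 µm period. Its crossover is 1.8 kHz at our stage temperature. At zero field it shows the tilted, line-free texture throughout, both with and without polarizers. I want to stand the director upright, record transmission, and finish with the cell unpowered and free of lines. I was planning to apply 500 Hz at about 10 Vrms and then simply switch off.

Use the direct 500 Hz drive and switch off as you planned. Low-frequency drive becomes unreliable when a cell starts with a metastable disclination network, whose structure can survive reorientation and partly return at zero field. That situation calls for a downward sweep through crossover to disrupt the lines. Your cell starts without a network, and you have confirmed that with the polarizers removed, so there is nothing for a sweep to erase.

1. Let the cell settle at the stage temperature. This keeps the optical properties steady and the crossover near 1.8 kHz.
2. Record the detector's dark signal and your reference intensity. Then photograph the unpowered cell and measure its transmission to provide a baseline.
3. With the output disabled, select a 500 Hz sine wave with no DC offset. The dielectric anisotropy is positive at this frequency, so the field will favor vertical alignment.
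4. Enable the output and bring it to 10 Vrms. Measure the voltage at the cell, since generator displays may show peak-to-peak values or assume a different load.
5. Watch the image darken between crossed polarizers and wait for the signal to level off. Some light can remain because the surfaces still anchor the nearby director. Raise the voltage only if you need more complete alignment, as heating grows roughly with its square.
6. Record the transmission along with the voltage, frequency, temperature and polarizer settings. Subtract the dark signal from both sample and reference readings before taking their ratio.
7. Switch off and wait for the signal to settle. The cell should relax to the tilted texture it started in.
8. Compare the relaxed image and transmission with your baseline, then repeat for a few cycles to estimate the measurement's repeatability.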